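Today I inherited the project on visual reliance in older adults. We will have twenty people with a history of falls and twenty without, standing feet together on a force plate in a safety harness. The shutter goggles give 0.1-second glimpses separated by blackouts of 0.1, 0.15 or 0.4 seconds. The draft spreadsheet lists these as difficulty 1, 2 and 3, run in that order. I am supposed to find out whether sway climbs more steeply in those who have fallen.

First I must replace that difficulty score with three unordered categories. The fraction of time without vision is blackout / (glimpse + blackout), giving 50%, 60% and 80%. The flicker rate is 1 / (glimpse + blackout), giving 5, 4 and 2 Hz. One rises while the other falls. A slope across them could be zero even if all three badly disturb balance.

What should I predict? In healthy young adults on one leg on a hard surface, sway levels off by about half occlusion. With chronic ankle instability, faster flicker may even be worse, though that is tentative. I cannot assume either pattern for older people on two feet. I will predict a rise above baseline and leave the ranking open.

That calls for a pilot with all three settings, plus eyes open and eyes closed. If we really need a graded challenge, I can try steady dimming, or borrow programmable shutters and vary rate and occlusion separately. Softer foam is another option, but I would need every setting on every surface to attribute anything to vision.

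The fixed sequence has to go too. Practice could make the last setting look easy, so I will spread the six possible orders as evenly as I can within each group.

I will commit to total center-of-pressure velocity now and express it as 100 × (condition − baseline) / baseline, using each person's eyes-open value. The question about steepness becomes a two-sided test of the group-by-setting interaction, which I will run before any pooling.

Finally, I will inspect raw velocities, trial position and failed stands. People who have fallen may need more restarts, gaining both practice and fatigue. I will only call a setting harder for a group if that group's measurements bear it out.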